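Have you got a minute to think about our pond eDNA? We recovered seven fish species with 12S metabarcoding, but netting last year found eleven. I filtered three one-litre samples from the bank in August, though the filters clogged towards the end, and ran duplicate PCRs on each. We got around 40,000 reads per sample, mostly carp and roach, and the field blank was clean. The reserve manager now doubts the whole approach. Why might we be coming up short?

Most likely you sampled too little of the pond. Seven of eleven from three bank samples is a reasonable start, and I'd consider these causes in order.

1. Rare species' DNA is patchy in still water, and clogging limits your catch. Take about ten samples around the pond, including weed beds and deeper water, ideally in spring before algae build up. Use enclosed high-capacity filters or several filters per sample.

2. Carp and roach may be swamping scarce templates, which duplicate PCRs easily miss. Run eight or more replicates per extract, which should help more than extra reads alone.

3. The analysis may be hiding species. Check that the missing four have 12S references, match your primers and can be distinguished from their relatives.

4. Algae and humic material may be inhibiting the PCR. Test with a spiked control, and clean up affected extracts.

Start with the unassigned and discarded reads, since that costs nothing, then rerun your existing extracts. If extra replicates add species, replication was limiting. Otherwise, resample, using targeted qPCR or netting for any important absentees.

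I'd tell the manager that both methods miss fish, and that this was a light survey. Check the netting counts too, because a species caught once or twice last year may now be very scarce or gone.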